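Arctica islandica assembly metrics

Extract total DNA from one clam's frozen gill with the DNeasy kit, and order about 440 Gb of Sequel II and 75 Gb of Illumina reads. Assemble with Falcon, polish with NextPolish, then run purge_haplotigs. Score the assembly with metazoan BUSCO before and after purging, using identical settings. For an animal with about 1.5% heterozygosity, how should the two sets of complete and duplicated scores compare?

Your comparison depends on whether this clam behaves like the diploid material these tools were built for. Falcon tends to assemble sufficiently divergent alleles as separate contigs. The purging step then relies on those contigs having about half the normal read depth while remaining similar enough to align. One diploid animal at 1.5% heterozygosity fits well: there are only two haplotypes, many regions will separate, and the copies will still be recognisable. For a genome of roughly 1.5–2 Gb, 440 Gb gives over 200-fold raw coverage, ample for distinguishing the depth peaks.

Gill from a filter feeder can carry bacteria and algae, so some foreign DNA may be assembled. To alter this comparison, though, it would have to supply many complete genes that pass as metazoan BUSCOs. Bacteria will supply very few, and stray eukaryotes are unlikely to be abundant enough beside the host tissue. Screen contigs by taxonomy, GC content and depth before release, but I wouldn't expect contamination to drive either score.

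Long-read assembly also assumes long DNA, and DNeasy columns generally yield fragments of a few tens of kilobases at most. That may limit contiguity and leave some genes fragmented, but it affects both versions of the assembly and does not remove the depth signal used for purging.

You should therefore see the duplicated score fall substantially while the total complete score stays about the same. As a rough guide, duplication could go from tens of percent to a few percent, with single-copy scores rising correspondingly, because a gene still counts as complete after its second allele is removed. Completeness may slip by a point or two where a discarded contig held the only intact copy. A much larger loss would suggest over-purging and be a reason to revisit your depth cutoffs.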